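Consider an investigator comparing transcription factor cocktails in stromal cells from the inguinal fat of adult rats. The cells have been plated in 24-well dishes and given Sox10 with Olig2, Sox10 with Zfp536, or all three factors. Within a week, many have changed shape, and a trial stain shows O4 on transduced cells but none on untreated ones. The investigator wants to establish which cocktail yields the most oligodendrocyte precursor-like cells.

The comparison should rest on myelin-associated glycoprotein (MAG) together with morphology, assessed no earlier than three to four weeks, when the first converted cells emerge. Sox10 by itself induces proliferation and O4 in flat, vacuolated cells, so O4 flatters incomplete cocktails. Adding a branching criterion may not be enough, because Olig2 produces some branching while MAG remains sporadic.

Although MAG ordinarily signals the onset of myelination, it appears early in this system and is absent from the starting population. By contrast, CNPase, O1 and some MBP and MOG are present before treatment.

The procedure has six steps.

1. Include vector-only and Sox10-only controls in the same medium, and discard any ranking marker widely expressed in either.
2. Sustain transgene expression in serum-free medium containing EGF, bFGF and PDGF-AA. At about four and six weeks, fix parallel plates for ten minutes in 4% paraformaldehyde.
3. Label MAG and nuclei, with permeabilization if the antibody needs it. Label O4 in unpermeabilized sibling wells as supporting evidence.
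4. Take the MAG threshold from the vector control. A converted cell must exceed it and have a small soma with branched processes.
5. Image entire wells where possible, since early colonies are sparse and no field count has been validated.
6. Calculate 100 × converted cells / intact nuclei, and rank against Sox10 alone. Give colony counts and the Sox10-positive fraction alongside, because percentages reflect growth as well as conversion.

Leading cocktails require confirmation. Assay connexins 29 and 47, and endogenous Olig2 using untranslated-region primers. Examine myelin protein zero and periaxin, since Schwann cells also carry MAG. Test for ensheathment of multiple axons in neuronal coculture, and for stability after two weeks with the transgenes off.

This scheme rests on qualitative comparisons from one laboratory. The size of the O4 overcount is unknown, although the sibling wells allow a local estimate.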